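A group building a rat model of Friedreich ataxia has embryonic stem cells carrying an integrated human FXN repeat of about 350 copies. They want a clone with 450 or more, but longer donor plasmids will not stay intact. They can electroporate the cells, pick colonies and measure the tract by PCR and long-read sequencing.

**What should they try first?** They should electroporate wild-type Cas9 ribonucleoprotein to cut once, about 15 bp outside the repeat. In mouse ES cells, most tracts stay unchanged and roughly 3% gain one or two hundred copies.

**Why not choose the gentler nickase?** Nicking expands C9orf72 but may yield nothing at FXN, because repeat motifs respond differently.

**Will this work in rats?** That is unknown, since even the mouse evidence is sparse and labs' results are mixed. They should pilot nuclease, nickase and untreated cells, sizing at least 100 clones each and sequencing candidates before scaling up.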